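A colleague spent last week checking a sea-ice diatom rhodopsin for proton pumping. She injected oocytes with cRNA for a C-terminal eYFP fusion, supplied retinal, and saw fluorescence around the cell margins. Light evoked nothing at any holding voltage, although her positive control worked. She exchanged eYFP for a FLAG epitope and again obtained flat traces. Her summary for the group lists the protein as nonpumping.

Switching to a smaller tag is the natural first move, but either tag can abolish photocurrent when joined directly, and fluorescent margins do not prove function. Her entry should read "undetermined." She should record untagged protein and, since that may reach the surface poorly, a second construct in the same batch. It needs rat gastric H+/K+-ATPase β-subunit residues 1–105 as an N-terminal leader, with the Kir2.1 Golgi trafficking signal separating rhodopsin from eYFP. Evidence beyond one pump is thin, so only those recordings will show whether hers benefits.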